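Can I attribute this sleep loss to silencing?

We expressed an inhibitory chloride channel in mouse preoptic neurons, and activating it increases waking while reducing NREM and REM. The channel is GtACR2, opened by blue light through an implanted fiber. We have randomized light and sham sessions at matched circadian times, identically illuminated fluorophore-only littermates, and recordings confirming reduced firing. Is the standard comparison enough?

Best answer: Compare the light-minus-sham change between your two groups, testing the group × light interaction with mouse as the unit. Similar sleep loss can mislead with the chloride channel GluCl, because its ligand, ivermectin, can itself increase waking and cut NREM and REM at 10 mg/kg i.p. Those experiments need a validated dose, apparently within a narrow range around 5 mg/kg. Your channel opens with light, so that concern doesn't apply. If the interaction shows greater sleep loss in channel-expressing mice, conclude that these neurons help sustain sleep.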